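Read hastily, a brightly fluorescent cell from a LysM-EGFP mouse is always a neutrophil. Neutrophils do outshine monocytes in healthy animals, but in established Listeria infection of the spleen the two largely overlap, possibly because activation or maturity alters the reporter. The old brightness threshold then misassigns cells.

Similarly, neurofilament-M is a traditional stain for retinal ganglion cells, yet in the early chick retina the precursors of other neurons briefly make it too, inflating the count. In both cases, a distinction that holds in one setting is carried into another where different populations look alike.

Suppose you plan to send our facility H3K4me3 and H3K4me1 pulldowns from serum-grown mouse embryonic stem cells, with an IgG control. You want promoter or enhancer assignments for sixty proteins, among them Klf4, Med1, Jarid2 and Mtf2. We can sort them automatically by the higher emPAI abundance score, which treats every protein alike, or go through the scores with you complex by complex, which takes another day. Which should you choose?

Automatic sorting assumes that the marks separate your categories throughout the genome. Around repressed promoters, however, the two signals converge at a low level, much as the two brightnesses converge in the spleen. H3K4me1, like neurofilament-M, is present outside its supposed home. Jarid2 and Mtf2 belong to the Polycomb complex PRC2, which spreads through these regions and is known to favour H3K4me1 slightly in these cells. Expect both to be misfiled under enhancers.

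Take the extra day. Each score pools all the fragments a protein sits on, so a promoter binder with a broad footprint can produce a near tie. We will retain proteins at least fivefold above IgG, list provisional calls with their ratios, and mark close ones ambiguous. We will also flag every PRC1 and PRC2 member by identity, reading any enhancer call among them as possible binding around repressed promoters.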